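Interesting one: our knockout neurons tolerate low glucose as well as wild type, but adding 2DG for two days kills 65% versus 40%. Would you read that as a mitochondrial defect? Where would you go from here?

Not yet. A mitochondrial defect is plausible, but 2DG also disrupts N-linked glycosylation and causes ER stress. Your low glucose may also just be too mild to expose a limited respiratory reserve. A level that neurons tolerate alone can become inadequate once 2DG competes with it, so that tolerance doesn't rule out fuel shortage.

I'd run both genotypes with 2DG alone, with mannose (start around 1 mM), and with 2 to 5 mM pyruvate or beta-hydroxybutyrate. Mannose closing the gap points to glycosylation, though keep it low because it also feeds glycolysis. If the mitochondrial fuels rescue wild type but not knockout, a mitochondrial defect becomes much more likely. If you added 2DG in low glucose, also try raising both at the same ratio, to about 10 mM glucose. That may spare wild type and give a cleaner comparison, but check survival in your cultures. Include untreated and osmotic controls, and use at least three independent preps, ideally from littermates.

Then follow whichever lead you get. For ER stress, measure BiP, CHOP and spliced Xbp1 at 6 to 24 hours, and see whether a tunicamycin titration reproduces the difference. For mitochondria, measure basal and FCCP-stimulated oxygen consumption, normalised to cell number, with pyruvate present. Without a Seahorse, compare ATP over the first few hours of 2DG, before cells start dying, and survival in glucose-free medium with pyruvate.

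If neither fits, try 10 µM MK-801 alongside the 2DG, since energy stress often kills neurons through NMDA receptors and your knockout may simply be more excitable. Match plating densities carefully, as density alone can shift survival considerably.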